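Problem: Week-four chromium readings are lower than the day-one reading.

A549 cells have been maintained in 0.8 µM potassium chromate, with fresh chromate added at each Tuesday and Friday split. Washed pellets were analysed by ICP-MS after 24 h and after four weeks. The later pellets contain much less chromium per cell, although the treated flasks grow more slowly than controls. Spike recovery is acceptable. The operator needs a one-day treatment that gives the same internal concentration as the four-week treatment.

Likely explanation: The decline may be real. Passaged A549 cells can level off near one third of their 24 h burden, even with redosing and reduced growth. Expecting trapped Cr(III) to build up assumes constant uptake per cell. Higher density and dilution by division between feeds may contribute, but the cause is unsettled and the evidence is narrow.

Action: Make the measured chronic burden your target. Confirm that it is stable in two weekly harvests with the same density, medium volume and time since dosing. For each, divide the chromium amount by the product of cell number and mean cell volume, then subtract untreated background.

Calculate the matching dose as acute test dose × chronic burden / acute test burden. A burden ratio of one third would give about 0.27 µM. Test 0.1, 0.2, 0.3, 0.5 and 0.8 µM for 24 h at the chronic harvest density and interpolate, since equal density may narrow the gap.

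Verification: Check sister cultures at the final harvest. Sample a day after feeding and just before the next feed to look for peaks, and assay spent medium for depletion.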